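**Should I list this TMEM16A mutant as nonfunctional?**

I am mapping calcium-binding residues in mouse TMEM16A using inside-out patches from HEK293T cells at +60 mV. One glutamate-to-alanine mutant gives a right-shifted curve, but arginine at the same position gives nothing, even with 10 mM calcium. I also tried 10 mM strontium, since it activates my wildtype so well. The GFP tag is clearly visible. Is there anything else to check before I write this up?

**Accepted answer**

Try 10 mM CdCl₂, without EGTA, after your calcium series. Calcium and strontium have similar coordination preferences, so one mutation can defeat both. Pick your control for its tolerance of the mutation, regardless of its wildtype ranking. Cadmium takes about 1 mM to half-activate wildtype, against 1 µM for calcium, but it can open otherwise silent arginine mutants with no added cysteine.

A current that washes out and is missing from untransfected patches indicates functional surface channels with defective calcium activation. Another flat trace would still not prove them absent.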